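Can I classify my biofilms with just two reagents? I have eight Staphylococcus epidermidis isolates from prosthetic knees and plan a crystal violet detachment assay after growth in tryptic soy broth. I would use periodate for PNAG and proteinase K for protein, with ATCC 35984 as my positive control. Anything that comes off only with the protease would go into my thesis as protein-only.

Add dispersin B, which cleaves PNAG. Periodate leaves some PNAG-dependent biofilms attached even when it removes ATCC 35984, so your "protein-only" isolates could need both components.

Give washed wells 200 µl at 20 µg/ml in Tris for 30 minutes at 30°C, then rinse and stain. Any loss against Tris alone that exceeds replicate scatter means PNAG dependence. If proteinase K also works, write "mixed".

Some labs see this resistance and others don't, so run periodate beside dispersin B, and trust it only for isolates that both detach.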